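A hasty reader, seeing normal macrophage numbers in a mutant mouse's inflamed abdomen, would declare the cells' movement normal. Yet migration can be impaired despite such counts, possibly because the cells both arrive and leave more slowly.

The bacterial protein ParB invites a similar error. It closes like a clamp to load onto DNA, but chemical trapping finds almost no closed clamps in cells where plenty is loaded, probably because they reopen so quickly. In each case, a head count conceals the turnover.

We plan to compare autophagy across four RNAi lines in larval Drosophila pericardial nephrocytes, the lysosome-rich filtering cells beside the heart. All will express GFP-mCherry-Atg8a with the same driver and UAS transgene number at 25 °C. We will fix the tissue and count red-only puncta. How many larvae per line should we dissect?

Sample size depends on the readout, and this one takes a standing population as a rate. Whenever residence time changes, that population can misrepresent the traffic, however many replicates there are.

- Reporter molecules correspond to the macrophages or closed clamps.
- Lysosomal digestion corresponds to departure or reopening.
- Puncta counts correspond to the misleading census.

In the related garland nephrocytes, more autophagy can mean less signal, probably through rapid reporter digestion, with no large, scorable autophagosomes or dependable mCherry. There, a fall in whole-cell GFP is scored as more autophagy. Labs' results vary, and for pericardial cells this is only a suspicion, but your most active line might rank last.

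Run a pilot with five to ten larvae each of neutral control, Tor RNAi and Atg5 RNAi. Measure background-subtracted whole-cell GFP, and divide each animal's mean by the control mean. Tor knockdown should lower it, and Atg5 knockdown should raise it. If they do, adopt that index, and calculate your sample size from the pilot's effect sizes and variation between animals.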